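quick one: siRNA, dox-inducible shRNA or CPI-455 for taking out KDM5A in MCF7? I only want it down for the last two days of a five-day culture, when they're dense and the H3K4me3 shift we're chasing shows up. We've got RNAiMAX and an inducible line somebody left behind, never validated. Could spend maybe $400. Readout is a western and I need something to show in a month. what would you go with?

I'd go with CPI-455. You can add it on day three, it works in dense cultures, and a small vial should fit your budget. The catch is that it inhibits the whole KDM5 family, and MCF7 has plenty of KDM5B, so your claim would be about KDM5 activity.

Pilot 5, 10 and 25 µM for 48 h against matched DMSO, then run three replicates at the lowest effective dose. Spike it into the existing medium, because feeding could disturb the density effect you're chasing. Blot histone extracts or whole-cell SDS lysates for H3K4me3 and total H3. Include a day three sample and sparse cultures with and without drug, since it may raise H3K4me3 at any density.

The other two are better if you need to name KDM5A:

- The inducible line is worth a week's test alongside. Try 1 µg/mL dox for 48, 72 and 96 h and blot for KDM5A. If it works, you'll probably need to induce by day one or two, with dox-treated parental cells as a control.
- siRNA is the fallback if that line fails. Dense cells transfect poorly and the protein takes time to fall, so use RNAiMAX on day two with two separate siRNAs at 10 to 20 nM and a non-targeting control.

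Order the drug first, as a KDM5A antibody could swallow most of your $400.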